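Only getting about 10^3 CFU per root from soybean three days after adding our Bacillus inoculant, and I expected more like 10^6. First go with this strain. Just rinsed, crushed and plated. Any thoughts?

My best bet is that the strain really attached poorly, since Bacillus often colonizes modestly, especially when applied as spores or old culture. Try washed, late-exponential cells at 10^7 CFU/mL, soaking roots for an hour, and plate the inoculum to confirm the dose.

You could also be undercounting, because soybean roots are tough and Bacillus clumps. Grind thoroughly in buffer, vortex with glass beads, and check that your calculation includes the whole homogenate volume. If the roots grew in liquid and carry visible clumps, rinse gently, since that biofilm can shear off.

Next time, sample just after inoculation and on day three, plating the rinses and uninoculated roots too. Low starting counts suggest dose or attachment, rich rinses suggest loose association or shed biofilm, and a decline suggests poor survival. Heating an aliquot at 80°C for 15 minutes reveals whether mostly spores remain. If counts stay low, test a known colonizer alongside.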